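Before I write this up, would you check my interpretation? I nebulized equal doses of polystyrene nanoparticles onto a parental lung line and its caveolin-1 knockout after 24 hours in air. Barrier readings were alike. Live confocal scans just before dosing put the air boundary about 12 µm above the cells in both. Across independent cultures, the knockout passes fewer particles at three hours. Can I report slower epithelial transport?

Yes, that reading is reasonable. An early lag can mislead when one culture has accumulated much deeper surface liquid, because the same deposit is then more dilute and has farther to travel. Your scans show about 12 µm on both, and identical nebulization adds the same amount to each, so that explanation does not apply. Go ahead with the ordinary analysis. Divide basal particle mass by deposited mass, compare genotypes using independent cultures as replicates, and report the reduction in three-hour transport with its confidence interval.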